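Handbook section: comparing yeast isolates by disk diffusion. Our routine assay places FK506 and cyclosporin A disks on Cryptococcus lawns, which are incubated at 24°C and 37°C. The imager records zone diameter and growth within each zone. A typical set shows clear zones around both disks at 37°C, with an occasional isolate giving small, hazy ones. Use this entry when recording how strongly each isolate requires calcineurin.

It is customary to read two small zones as low dependence. However, both drugs can fall short inside one isolate, even though they bind different proteins and clear related lawns. Expect deletion to be more damaging.

1. Record the drug effect as a probable lower bound. Evidence for the gap is thin, so apply no correction factor.
2. Obtain two independent catalytic-subunit deletions per background, ideally with native-locus complementation, to exclude unrelated mutations.
3. Spot fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, because disks give no uniform dose. Incubate for 48 hours at both temperatures.
4. Compare untreated mutant and parent, which removes drug delivery from the estimate. Losing n spots means about 5^n-fold less growth, after allowing for defects at 24°C.
5. Check the drugs. Treated parents outgrowing untreated mutants suggest partial inhibition, and drug-sensitive mutants suggest other targets.
6. Shift warm plates to 24°C for 48 hours, since arrested cells can recover.
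7. Confirm rankings in triplicate shaken cultures at both temperatures for up to 96 hours, because a mutant's lead on agar can disappear.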